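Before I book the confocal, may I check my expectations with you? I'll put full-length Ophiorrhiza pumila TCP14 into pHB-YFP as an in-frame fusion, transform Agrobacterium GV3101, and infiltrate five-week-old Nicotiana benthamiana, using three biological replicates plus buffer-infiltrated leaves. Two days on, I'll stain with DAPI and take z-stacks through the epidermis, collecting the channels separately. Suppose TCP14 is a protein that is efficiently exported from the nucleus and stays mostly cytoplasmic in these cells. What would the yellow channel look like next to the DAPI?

I start with the shape of the cell. The familiar picture of a cytoplasmic protein, a broad glow around a dark nucleus, comes from cultured animal cells that are largely filled with cytoplasm. A mature N. benthamiana pavement cell is mostly vacuole, with its cytoplasm pressed into a thin layer against the wall, a sleeve around the nucleus and a few connecting strands. The method still works, but I would expect outlines. The sleeve could pass for nuclear signal in a maximum projection, so I would judge single sections through the middle of each nucleus, which your stacks provide.

Could YFP itself hold the fusion in the nucleus? It has no nuclear localisation signal. Free YFP, at about 27 kDa, diffuses into both compartments, and its nuclei look bright largely because they are thick compared with the cortical cytoplasm. Your fusion, roughly 70 kDa, should enter passively much more slowly, and the tag has no retention activity to compete with efficient export. I would dismiss that worry.

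DAPI also relies on access to the nucleus, and in living leaves it can penetrate unevenly and stain walls. Infiltrating the stain and choosing cells with clear nuclei should be enough, while your separate acquisition and buffer controls cover bleed-through and autofluorescence.

So, if TCP14 is mostly cytoplasmic, I expect thin yellow lines tracing the jigsaw outlines of the transformed cells, occasional strands crossing dark vacuoles, and often a yellow ring around the nucleus. DAPI will show compact round or oval nuclei, frequently near the cell edge, whose interiors are dark or only faint in the yellow channel. In a merged central section you should see a blue nucleus with a yellow rim and little overlap, while buffer-infiltrated leaves should show stained nuclei with only background yellow signal.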